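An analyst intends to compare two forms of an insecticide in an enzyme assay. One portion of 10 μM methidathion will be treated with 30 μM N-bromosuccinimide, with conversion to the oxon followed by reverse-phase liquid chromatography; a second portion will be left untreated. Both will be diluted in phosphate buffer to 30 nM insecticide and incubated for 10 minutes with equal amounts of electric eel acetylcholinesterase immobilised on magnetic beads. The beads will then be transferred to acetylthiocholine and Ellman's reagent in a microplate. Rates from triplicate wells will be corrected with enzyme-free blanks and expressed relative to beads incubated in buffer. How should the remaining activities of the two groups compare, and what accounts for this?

Methidathion carries a P=S group, which makes it a poor phosphorylating agent for the active-site serine of acetylcholinesterase. N-bromosuccinimide converts this to P=O, giving a more electrophilic phosphorus and a far faster inhibitor. Purified eel enzyme has no means of performing that activation itself, and because the inhibition is covalent, it should largely persist when the beads move into substrate.

The competing explanation is leftover N-bromosuccinimide, which can oxidise tryptophans, including those important to this enzyme's active site. However, taking the insecticide from 10 μM to 30 nM is about a 333-fold dilution, so the oxidant could be at most 90 nM even if none had reacted. Oxon formation consumes at least a third, and further oxidation of the released sulfur is likely to consume much of the rest. Any surviving trace would be shared among many oxidisable groups on the protein and beads. To rival an inhibitor directed at the catalytic serine, much of it would have to survive and hit the few critical residues, which is unlikely. Transferring the beads also leaves little oxidant to interfere with thiocholine or the Ellman colour. An oxidant-only incubation at the same dilution would be a conservative check, and I would expect it to read close to buffer.

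The untreated group should therefore retain close to 100% activity, while the treated group should retain less, because the oxon phosphorylates the enzyme. The size of the drop depends on the conversion seen by chromatography and the inhibition rate constant of the immobilised enzyme. As a rough illustration, with complete conversion and oxon in excess, a constant of one million per molar per minute would leave about 75% activity after ten minutes, and three times that would leave about 40%. The difference can reasonably be credited to oxon formation.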